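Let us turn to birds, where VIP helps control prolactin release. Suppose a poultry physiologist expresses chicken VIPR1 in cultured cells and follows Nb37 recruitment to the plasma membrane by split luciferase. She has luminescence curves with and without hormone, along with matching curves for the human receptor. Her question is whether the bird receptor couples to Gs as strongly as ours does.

A quick comparison of peaks could mistake a difference in Gq/11 activity for a difference in Gs. Nb37 responds to both pathways, and human VIPR1 activates both at the surface. Subtracting hormone-free wells leaves them mixed.

She should give both sets of cells the Gq/11 inhibitor YM-254890, at one micromolar, thirty minutes beforehand, and keep it there throughout recording. Then she compares the remaining responses, normalized to baseline with vehicle subtracted. We cannot assume the chicken receptor has the same Gq/11 share, so she checks each species against cells given only DMSO.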